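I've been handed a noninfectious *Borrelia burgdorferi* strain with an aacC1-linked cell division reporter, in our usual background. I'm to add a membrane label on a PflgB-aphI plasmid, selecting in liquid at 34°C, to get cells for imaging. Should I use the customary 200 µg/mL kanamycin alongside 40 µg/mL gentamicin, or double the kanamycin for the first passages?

This puts a second selection on top of an engineered background, where resident machinery can fake success by doing the newcomer's job. These very markers have such a problem. A PflgB-aphI parent can need 80 µg/mL gentamicin to inhibit it instead of 20, possibly because its enzyme acts weakly on both drugs. Adding aacC1 to that parent calls for at least 80 µg/mL, tested in advance.

But the failure requires the marker already present to protect against the incoming drug, and my order is the reverse. The protection runs one way only, since aacC1 doesn't raise the inhibitory concentration of kanamycin. Cells that miss the plasmid will still be stopped. I'll take the customary 200 µg/mL kanamycin with 40 µg/mL gentamicin, and confirm my clones by PCR as always.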